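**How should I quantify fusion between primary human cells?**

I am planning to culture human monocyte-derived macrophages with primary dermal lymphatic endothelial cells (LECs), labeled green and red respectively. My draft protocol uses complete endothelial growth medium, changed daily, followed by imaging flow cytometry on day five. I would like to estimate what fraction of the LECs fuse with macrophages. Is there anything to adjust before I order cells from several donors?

**Best answer:** Your cells will be in fresh, complete medium the whole time, and medium can dominate this readout. Mouse RAW264.7 macrophages with one rat LEC line give roughly 30% double-positive LECs in serum-free DMEM with BSA, while 10% FBS leaves that below 2%. This benefit hasn't been established for human cells, but you also can't count on growth medium and daily feeding to give a good signal. Settle the medium with your first donor.

Plate the labeled cells together in 1 mL per well of a 12-well plate. I would borrow the mouse marrow conditions as a first guess: 50,000 of each type, left overnight in DMEM with 10% FBS to attach. Plate some LECs alone as well.

The next morning, wash three times with DPBS. Move half the co-cultures and half the LEC-only wells into low-glucose DMEM containing no serum and 10 mg/mL BSA of a low-endotoxin, fatty-acid-free grade. Keep the remainder in 10% FBS. Run both sets for five days, dropping the daily changes.

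At harvest, stain with Hoechst and a viability dye, and obtain absolute numbers of live LECs and double-positive cells per well. Then open the images of 50–100 double-positive events and compare them with the LECs that were starved alone.

Those last steps matter because your primary LECs might die without serum. Fewer LECs would inflate the fraction, and a macrophage that swallowed red fragments would get through your live singlet gate. A convincing hybrid has two or more intact nuclei in a cytoplasm filled with both colors.

Should you find red only in vesicles, or a higher fraction without more cells, count just the verified hybrids and see whether briefer starvation or low serum helps. Should BSA give more double-positive cells, most of them convincing, use it for the remaining donors.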